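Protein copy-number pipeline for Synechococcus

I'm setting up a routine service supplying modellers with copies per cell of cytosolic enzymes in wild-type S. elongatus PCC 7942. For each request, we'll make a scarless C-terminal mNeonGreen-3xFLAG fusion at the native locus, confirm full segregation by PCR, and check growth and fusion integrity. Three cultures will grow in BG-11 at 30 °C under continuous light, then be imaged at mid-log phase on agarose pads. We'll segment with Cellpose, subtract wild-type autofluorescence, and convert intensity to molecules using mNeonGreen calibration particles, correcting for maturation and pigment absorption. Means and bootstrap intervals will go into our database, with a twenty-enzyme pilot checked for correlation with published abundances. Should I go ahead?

Let's start with the signal. In a cell of roughly two femtolitres, a micromolar enzyme amounts to about a thousand copies. Abundant enzymes should stand above autofluorescence, and the wild-type images will reveal when scarce ones don't. Maturation takes tens of minutes against a doubling time of many hours, so that correction is small. Pigment absorption is covered, and full segregation deals with the multiple chromosomes.

We can therefore probably count the fusion, but the modellers want the untagged enzyme. Abundance is synthesis divided by the rate of loss, and adding roughly 30 kDa of protein and 800 bases of message can change both. Suppose an enzyme has a four-hour half-life in cells doubling every twelve hours. If the tag hides a C-terminal degradation signal, leaving only dilution, abundance rises fourfold. The fusion would be intact and growth could well be normal. Nor would the pilot reliably warn us: across a thousandfold abundance range, severalfold errors still give a good correlation, and a uniform scale error leaves it unchanged.

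Now we compare turnaround. Scarless replacement, segregation and validation take roughly one to three months per request, and each new fusion carries its own unknown bias. Checking that bias means measuring the native protein, which already answers the request. Labelled peptide standards also take weeks to obtain, but dozens of enzymes can then be measured in days from the same wild-type extracts. Imaging would earn its cost for localisation or cell-to-cell variation, but the database stores means.

I am fairly confident that the tagging pipeline risks delivering precise but biased numbers, and slowly. I would make one change before the pilot: base the service on targeted mass spectrometry of wild-type cultures, using two or three quantified isotope-labelled peptides per enzyme and a counted, thoroughly lysed sample of cells.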